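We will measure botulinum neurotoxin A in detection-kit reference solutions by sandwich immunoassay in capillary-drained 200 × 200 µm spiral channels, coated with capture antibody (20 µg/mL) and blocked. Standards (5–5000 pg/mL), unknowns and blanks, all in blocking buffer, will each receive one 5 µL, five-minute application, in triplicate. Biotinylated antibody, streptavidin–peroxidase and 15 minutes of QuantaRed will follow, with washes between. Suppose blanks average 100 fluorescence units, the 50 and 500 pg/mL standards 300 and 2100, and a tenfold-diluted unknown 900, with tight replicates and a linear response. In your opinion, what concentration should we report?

I'll first check that the numbers agree with one another. Subtracting the blank leaves 200 units at 50 pg/mL and 2000 units at 500 pg/mL, so both standards give 4 units per pg/mL. The diluted unknown is 800 units above the blank, which corresponds to 200 pg/mL and sits comfortably between them.

I do wonder whether a single 5 µL application delivers enough toxin. At 200 pg/mL it contains only 1 pg, and five minutes may not capture all of that. But standards and unknowns have the same volume, contact time and buffer, so the captured fraction is already built into the calibration. To change the answer, capture would have to differ between standard and unknown, or the signal would have to be close to background. The shared buffer and tight replicates give me no reason to expect the former. As for the latter, the unknown reads nine times the blank, and even a standard with a quarter of its concentration is clearly detected. Additional loads might help near the bottom of the range, but this sample doesn't need them.

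Could a very concentrated sample be reading falsely low through a hook effect? That mainly happens when excess free antigen ties up the detection antibody. Here unbound toxin is washed out before that antibody arrives, so overloading should give a high plateau. A reading of 900 is well below the signal the channels have already shown they can produce, so I can set that aside.

I would therefore multiply the 200 pg/mL in the diluted sample by ten and report 2000 pg/mL, or 2.0 ng/mL, of botulinum neurotoxin A in the original solution, as measured against your standard.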